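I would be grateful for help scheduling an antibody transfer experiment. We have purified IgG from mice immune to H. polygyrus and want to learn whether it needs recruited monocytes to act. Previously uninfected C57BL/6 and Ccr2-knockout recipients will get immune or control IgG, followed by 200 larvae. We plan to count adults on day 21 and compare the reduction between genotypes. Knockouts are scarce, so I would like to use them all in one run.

Please hold back a few knockouts for a pilot, because a single run could lose a whole group two weeks before your count. Without vaccination, these mice can die with intestinal bleeding when larvae re-enter the lumen on days 7–9. Actively vaccinated knockouts survive and clear the infection, but you cannot assume that IgG will do the same for yours.

First, agree humane endpoints with your veterinarian, then pilot both immune and control IgG in knockouts. The mortality is not well characterised, so your own colony is the best guide. Assess weight, pallor, posture and faecal blood closely between days 6 and 10, and look for gut bleeding in every animal that dies or is culled. Continue this in the main run.

Second, move any group that proves vulnerable to a day 5–6 harvest with matched comparators. You will learn about larval establishment and cell recruitment, though not expulsion. Giving all groups fewer larvae might preserve the late count, but pilot that separately.

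Third, provided that knockouts given immune IgG survive, compare them directly with wild types given immune IgG on day 21. Specify this beforehand as your main result, expressed as a burden difference with a confidence interval. Wild types given control IgG will show whether the challenge took and the antibody worked. If neither knockout group survives, this dose cannot answer your clearance question.

Fourth, express protection as 1 − (immune IgG mean / control IgG mean), declaring any use of wild-type controls for knockouts. Compare reductions through an interaction only if all four groups stay largely complete. Put survival next to burdens, list lost groups as unavailable, and flag counts from scattered survivors as possibly biased.

Finally, confirm the monocyte deficit in intestinal tissue and look for live worms in the wall. Equally low burdens would suggest that the antibody works without CCR2, while leaving a role for other macrophages open.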